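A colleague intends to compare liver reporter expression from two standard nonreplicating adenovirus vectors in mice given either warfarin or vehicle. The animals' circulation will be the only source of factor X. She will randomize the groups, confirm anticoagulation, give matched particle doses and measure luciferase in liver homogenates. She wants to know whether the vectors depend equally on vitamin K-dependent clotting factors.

The design suits the question. A comparison of adenovirus types involving factor X does bring one reagent problem to mind. Commercial protein purified from plasma can interfere with surface plasmon resonance on some immobilized types, possibly because it contains traces of factor Xa. In that setting, it is sensible to run GGACK-treated and mock-treated protein on each type before believing a difference.

Her factor X, however, is made by the mice. There is no purified stock to pretreat and no sensor surface on which a measurement could be disturbed. An inhibitor group would consume animals without testing anything relevant to that problem.

The ordinary controls are the ones that matter, and she has them. The vehicle groups establish each vector's baseline, and the clotting measurement shows that warfarin worked. She should compare the warfarin effect between vectors and keep her conclusion at the level of vitamin K-dependent factors, since the drug affects several. I recommend proceeding as written, without a GGACK control.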